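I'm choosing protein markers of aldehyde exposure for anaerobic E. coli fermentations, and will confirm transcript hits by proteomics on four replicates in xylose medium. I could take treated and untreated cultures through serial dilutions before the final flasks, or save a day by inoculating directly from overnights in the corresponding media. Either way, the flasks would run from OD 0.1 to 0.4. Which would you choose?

The final flasks are identical, so the choice concerns what the cells go through beforehand. States acquired in an old culture can outlast it. Mouse melanoma cells grown too densely form tumours poorly despite good viability, probably because they have shifted towards slower growth.

With direct inoculation, a quarter of your sample is overnight biomass, retaining its stable proteins long after its transcripts have gone. As it happens, untreated fermenting E. coli builds up acetaldehyde, and can express detoxification genes more strongly by morning than treated cells that have cleared their aldehyde. A good marker could then show raised mRNA and level protein, and be rejected.

Take the serial route, because the control may otherwise inherit the very proteins you want. Support for this is circumstantial, but corresponding media don't prevent it, and it needn't involve classic stationary-phase genes. Keep both lines exponential for roughly eight doublings, renewing the treated line's aldehyde at each transfer. Freeze a pellet of each inoculum, and assay both before rejecting a marker whose protein and transcript disagree.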